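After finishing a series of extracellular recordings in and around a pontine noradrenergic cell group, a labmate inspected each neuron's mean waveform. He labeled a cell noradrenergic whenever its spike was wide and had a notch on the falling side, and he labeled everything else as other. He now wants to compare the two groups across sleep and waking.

These labels need redoing first. Demanding a notch can lose most of the cells he wants, while width cannot distinguish a uniformly stretched spike from one with a selectively late trough. On identically filtered, upright waveforms, he should time two landmarks from onset: the return through baseline after the peak (D2) and the subsequent trough (D3). Cells with D3/D2 over about 1.7 become candidates, pending a location among tyrosine hydroxylase-positive neurons. Evidence for that exact threshold is thin, so he should look for a break in his ratios while blind to sleep-wake firing.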